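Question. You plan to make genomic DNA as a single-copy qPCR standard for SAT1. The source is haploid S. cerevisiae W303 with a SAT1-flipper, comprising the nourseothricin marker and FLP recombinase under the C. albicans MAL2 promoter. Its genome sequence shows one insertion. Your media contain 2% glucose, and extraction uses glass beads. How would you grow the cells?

Model answer. Extra insertions would spoil a standard, but the sequence excludes them. Less secure is the reliance on a repressed gene doing nothing. Repression usually leaves some expression, which can suffice when the response is sensitive. Plant cells with an inducible gene for making the hormone auxin can form extra callus tissue before receiving any inducer.

Here a little recombinase can permanently remove the very sequence being counted, and glucose does not reliably silence MAL2 in this yeast. Drug-free broth could therefore give a standard with less than one copy per genome, inflating estimates for the unknowns.

Adding nourseothricin to the broth is no solution, because these strains grow poorly in it, probably through continual excision. They do grow on selective agar. Streak on YPD with 10 or 75 µg/mL nourseothricin, choosing a dose that stops the untransformed parent. After two to three days at 28–30 °C, patch onto fresh selective agar, grow for one to two days, and scrape into water for extraction. Even selective patches may contain cells that have lost the cassette, so test for the excision product with flanking primers and measure SAT1 against a single-copy chromosomal gene, for example by digital PCR, before using the DNA as a standard.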